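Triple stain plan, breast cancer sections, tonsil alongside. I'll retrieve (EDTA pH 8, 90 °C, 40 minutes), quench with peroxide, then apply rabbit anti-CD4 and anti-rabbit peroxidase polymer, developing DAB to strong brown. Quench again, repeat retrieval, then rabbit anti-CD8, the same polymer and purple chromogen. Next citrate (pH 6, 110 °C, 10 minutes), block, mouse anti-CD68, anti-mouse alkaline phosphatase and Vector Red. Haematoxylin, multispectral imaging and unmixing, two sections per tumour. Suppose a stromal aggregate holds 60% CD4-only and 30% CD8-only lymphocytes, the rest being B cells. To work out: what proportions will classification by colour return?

Both T-cell primaries are rabbit, so could the second polymer find leftover anti-CD4 and put purple on CD4 cells? That would need the first antibody to remain in place and accessible. Another 40 minutes in hot EDTA should remove or denature much of it, and a strong DAB deposit shields what remains beneath it. The second quench and the heat also inactivate the first peroxidase. Any residual purple should be too faint against strong brown to change a cell's class.

DAB shielding won't hide CD8, because that marker sits on different cells here. CD68 uses a different host species and enzyme after a further heat step. Macrophages may carry weak CD4, but their red cytoplasm and shape keep them out of the lymphocyte count. B cells bind none of the three primaries, and touching membranes should leave only a few ambiguous cells after unmixing.

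Classification should return about 60% brown CD4 cells, 30% purple CD8 cells and 10% haematoxylin-only lymphocytes.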